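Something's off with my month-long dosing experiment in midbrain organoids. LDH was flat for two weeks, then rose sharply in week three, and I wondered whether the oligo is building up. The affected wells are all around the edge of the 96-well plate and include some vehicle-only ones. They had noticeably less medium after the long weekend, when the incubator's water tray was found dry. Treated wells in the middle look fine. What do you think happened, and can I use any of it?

This was almost certainly evaporation. With the tray dry, the edge wells lost water and the organoids were stressed by concentrated medium, while the smaller volume also inflated the LDH reading. Oligo accumulation wouldn't explain damaged vehicle wells or healthy treated wells in the middle.

The interior wells are probably usable, as are all your data from before that weekend.

1. Map LDH by well position and check the second ring for milder effects. If you saved medium, compare edge and centre osmolality.
2. Exclude the whole outer ring, whatever the treatment or LDH value, and report why. Those organoids may recover, but their stress history and oligo exposure now differ.
3. Confirm that enough treated and vehicle wells remain inside. If their volumes are normal and LDH is flat, finish the month and check cleaved caspase-3 at the end. Only a rise in interior treated wells over interior controls would suggest toxicity.
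4. If your controls were mostly on the edge, treat the later time points as a pilot and repeat that comparison.

For now, refill the tray and give affected wells a full medium change. Next time, fill the perimeter with 200 µl of sterile PBS, randomise treatments across the inner 60 wells, and check the tray before long weekends.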